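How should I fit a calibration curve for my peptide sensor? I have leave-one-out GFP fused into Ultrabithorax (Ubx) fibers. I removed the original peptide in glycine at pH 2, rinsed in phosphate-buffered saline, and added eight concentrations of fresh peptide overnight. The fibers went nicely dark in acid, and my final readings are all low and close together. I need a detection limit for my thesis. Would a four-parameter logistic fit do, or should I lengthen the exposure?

Neither will help until you know that the sensors can rebind. Darkness alone does not show that. As stripped GFP returns to neutral pH, negative residues bordering its empty pocket probably latch onto positively charged Ubx, shutting out new peptide. GFP's small net charge conceals this local attraction.

The decisive change is 1.0–1.25 M NaCl during both stripping and refolding. Saline, or even 0.5 M NaCl, screens too weakly. At 1.5 M, background hides the response, perhaps because old peptide stays trapped.

Start with fresh fibers, ideally 10% fusion and 90% plain Ubx to limit fluorescent oligomers. Pick those 10–20 µm across, since thicker ones seem to retain peptide, and leave some untreated.

Make four baths, each with 50 mM Tris and 50 mM NaH2PO4, and allow 10 minutes in each.

1. Strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. Move to pH 8.75 with 0.3 M NaCl. This one bath intentionally has less salt.
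3. Move to pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. CHAPS helps clear SDS.
4. Repeat the third bath with 20 mM imidazole.

The detergents add a modest improvement but cannot replace salt.

Next, incubate overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, with and without 120 µM peptide. Normalize green fluorescence to diameter and Ubx's blue dityrosine signal, then to untreated fibers.

If both groups are dark, suspect blockage or failed refolding and try more salt. If both are bright, reduce salt, diameter or fusion fraction. For a new construct, scan 0.5–1.5 M in 0.25 M steps for the best ratio between groups.

Once they separate clearly, run your dilution series with replicate blanks. The mechanism is inferred and support covers only one cycle at high peptide concentration, so measure your own detection limit on freshly stripped fibers.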